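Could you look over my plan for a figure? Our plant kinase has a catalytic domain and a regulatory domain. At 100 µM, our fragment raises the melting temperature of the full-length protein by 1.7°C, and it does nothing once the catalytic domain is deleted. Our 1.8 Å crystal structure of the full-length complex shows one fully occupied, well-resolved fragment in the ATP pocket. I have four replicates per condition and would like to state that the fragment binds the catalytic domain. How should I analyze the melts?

The usual approach gives the site to whichever domain the shift requires, and its flaw is that weak sticking to a hydrophobic surface can also yield a degree or two that vanishes on deletion. Even a detergent can do this. When melts are the only evidence, you therefore need a concentration-matched detergent on each construct and independent proof of saturable binding.

Your structure, however, already places one fragment in a defined pocket, so go ahead with the ordinary analysis.

1. Confirm that buffer and DMSO match between treated and vehicle wells.
2. For each construct, calculate the melting shift as ΔTm = Tm(fragment) − Tm(vehicle).
3. Plot all four replicates with the mean shift and its confidence interval, beside the ligand's electron density.
4. State that the fragment binds the catalytic domain's ATP pocket and that the melts agree.

For future fragments without structures, measure the detergent background on this kinase yourself. Experience differs among labs, and detergents can move Tm either way. This figure need not wait for that.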